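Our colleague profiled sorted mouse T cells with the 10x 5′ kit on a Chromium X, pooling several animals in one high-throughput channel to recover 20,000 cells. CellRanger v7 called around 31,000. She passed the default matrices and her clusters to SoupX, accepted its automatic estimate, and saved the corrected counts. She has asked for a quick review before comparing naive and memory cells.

The 11,000 surplus calls need checking first. If they are largely empty droplets, SoupX may have overestimated contamination severalfold and removed real transcripts. She should look for a separate low peak in the log UMI histogram. If it is there, she should rerun with `--force-cells=24000`, increasing that number if none of the peak remains visible. She should then discard barcodes below this library's trough, checking their markers first because resting T cells contain little RNA. Finally, she should recluster, repeat SoupX with the whole raw matrix, and confirm that nearby caps agree.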